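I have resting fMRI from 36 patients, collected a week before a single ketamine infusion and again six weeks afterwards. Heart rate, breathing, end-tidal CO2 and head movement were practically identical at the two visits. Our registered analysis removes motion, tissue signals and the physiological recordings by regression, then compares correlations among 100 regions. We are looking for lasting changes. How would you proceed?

Follow your registered plan. Trouble arises when people are scanned while ketamine is disturbing their physiology or movement. Leftover artefacts can then resemble added connectivity, and removing noise with independent component analysis can reverse the apparent direction, so several pipelines need comparing.

Your follow-up came long after the drug had cleared, and the visits match physiologically, so that source of bias is absent. Apply the same regression to both visits, calculate atanh(r_followup) − atanh(r_baseline) for each connection, and test across patients with false discovery rate correction. Describe the results as BOLD connectivity changes.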